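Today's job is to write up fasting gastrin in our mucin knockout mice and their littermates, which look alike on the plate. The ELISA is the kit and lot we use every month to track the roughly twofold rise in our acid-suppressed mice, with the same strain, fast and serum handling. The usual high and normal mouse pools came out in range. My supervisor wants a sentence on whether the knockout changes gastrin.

A hasty "gastrin is identical" would overstate our precision, so I need an interval. Can I trust one here? I could not if this were a human kit never shown to detect raised mouse gastrin, since it might flatten real differences. But ours regularly picks up a doubling in mice under these conditions, and today's pools passed. No further validation is needed. I will calculate exp(mean ln knockout − mean ln littermate), back-transform the Welch limits, and report no detectable change if they span one.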